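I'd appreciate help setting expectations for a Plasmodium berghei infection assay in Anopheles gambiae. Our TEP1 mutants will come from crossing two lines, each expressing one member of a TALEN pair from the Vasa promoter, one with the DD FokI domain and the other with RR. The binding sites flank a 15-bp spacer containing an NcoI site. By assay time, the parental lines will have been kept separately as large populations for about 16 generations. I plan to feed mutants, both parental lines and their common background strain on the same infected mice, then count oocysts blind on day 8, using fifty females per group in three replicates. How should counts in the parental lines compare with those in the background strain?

The obvious expectation is that both parental lines will resemble the background strain. FokI must dimerize to cut DNA, and each line carries only half of the TALEN pair, so its TEP1 should remain intact.

That would fail if a lone TALEN cut the target in the germline, where Vasa drives expression in every generation, and mutations built up until they raised susceptibility. However, DD and RR are obligate heterodimer variants whose interfaces disfavour pairing with themselves. The target also provides only one binding site for each TALEN, so there is no matching site across the spacer to position a second copy. Even at a generous, illustrative rate of one mutation per 10,000 alleles per generation, 16 generations would leave only about 0.2% of alleles mutant, almost all in heterozygotes. Drift is weak in large populations, and such a frequency would be invisible against the wide variation in oocyst counts between females.

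The straightforward expectation therefore holds. Both parental lines should have about the same infection prevalence and median day 8 oocyst count as the background strain, while mutants lacking functional TEP1 should carry clearly more. Absolute counts will vary from mouse to mouse, but within each shared feed the three control groups should show broadly overlapping distributions.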